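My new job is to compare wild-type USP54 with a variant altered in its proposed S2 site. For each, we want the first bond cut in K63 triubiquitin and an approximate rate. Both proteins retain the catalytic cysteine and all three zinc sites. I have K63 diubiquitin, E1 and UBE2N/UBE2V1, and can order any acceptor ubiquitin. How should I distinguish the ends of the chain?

Either cut yields one monomer and one dimer, so I have to attach something to one end. That puts an extra chemical beside the enzyme throughout the reaction. Labels are chosen because they bind particular groups, and an enzyme that relies on similar groups may suffer for it.

A tetracysteine tag with FlAsH would be quick. However, FlAsH is known to impair USP54, and its appetite for thiols may be why. My wild-type rate would come out low. I couldn't assume that the variant was slowed equally, so even the ratio might misrepresent what the S2 site contributes.

I'll avoid FlAsH and use TAMRA–maleimide. The acceptor will have its final glycine replaced by a short tail with one cysteine, which confines it to the proximal position. I'll join it, in tenfold excess, to 180 µM diubiquitin, and isolate the trimer by cation exchange. Labeling takes 1.1 equivalents of dye for an hour in PBS with 1 mM TCEP, followed by 5 mM DTT, dialysis and size exclusion.

Unlabeled chains will decide how much enzyme I use, starting from 300 nM against 3 µM substrate. Before any further optimization, I'll check on a Coomassie gel that each protein consumes the TAMRA chains as fast as the plain ones.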